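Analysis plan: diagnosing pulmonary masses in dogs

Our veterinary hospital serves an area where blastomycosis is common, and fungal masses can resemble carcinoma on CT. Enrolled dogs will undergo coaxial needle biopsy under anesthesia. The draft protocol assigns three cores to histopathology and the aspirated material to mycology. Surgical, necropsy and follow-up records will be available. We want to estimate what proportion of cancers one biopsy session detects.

We will amend the protocol so that pathology also receives aspirate. Otherwise, tumor cells that escape the cores but enter the syringe will go unexamined.

After coring, including failed attempts in stable dogs, the operator will aspirate through the existing introducer with a 10 mL syringe and then withdraw. Mycology will receive a sterile portion labeled with the suspected fungus. The balance will go into formalin for a cell block in every dog, since adequate cores can be misleadingly benign. Both laboratories will set minimum volumes beforehand.

Each specimen will be scored separately, and malignancy in either will make the session positive. Final diagnoses will rest on surgery, repeat biopsy, necropsy, microbiology or about two years of follow-up. Inadequate specimens from cancers will count as misses.

We will report core sensitivity, combined sensitivity and added yield, defined as cancers detected only by block divided by all confirmed cancers.

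In people, blocks underperform cores yet catch different tumors, perhaps halving misses. That evidence is thin, so our added yield will test whether dogs benefit.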